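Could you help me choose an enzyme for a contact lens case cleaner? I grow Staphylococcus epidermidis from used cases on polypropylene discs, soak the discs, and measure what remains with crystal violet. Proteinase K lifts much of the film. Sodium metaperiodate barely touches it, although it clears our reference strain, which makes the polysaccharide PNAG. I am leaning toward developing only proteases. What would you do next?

Test dispersin B, which cleaves PNAG, before dropping that target. Soak washed discs in 20 µg/ml for 30 minutes at 30°C, then compare staining with buffer-only discs. Removal beyond replicate variation, together with your protease result, means the film depends on both PNAG and protein.

Periodate can clear a reference yet spare other PNAG-dependent films, probably because it opens sugar rings without cutting the chain. Some labs never see this resistance, so check on your plastic by running periodate alongside, looking for films that survive it but yield to dispersin B.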